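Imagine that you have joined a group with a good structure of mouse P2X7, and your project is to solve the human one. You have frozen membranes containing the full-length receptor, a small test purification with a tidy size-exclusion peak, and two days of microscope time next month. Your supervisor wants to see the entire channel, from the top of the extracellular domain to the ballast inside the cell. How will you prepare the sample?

Most of us would borrow the mouse protocol and extract with 40 mM dodecyl maltoside, or DDM, and 8 mM cholesteryl hemisuccinate, or CHS. For weeks, that might seem fine. You would even get convincing extracellular and transmembrane domains. But density before the first membrane helix and after the second would be faint or absent, taking the cap, C-cys anchor and ballast with it.

Human P2X7 demands more sterol than the rodent receptors do. So here is the number to write down: about 17 mM CHS at extraction, with DDM still at 40 mM.

Begin by homogenizing your membranes in 50 mM Tris at pH 8.0, 150 mM sodium chloride and 15% glycerol. For a 50 mL extraction, weigh 1.02 grams of DDM and 517 milligrams of CHS Tris salt. That is roughly two to one by weight, so the five-to-one bottle on your shelf won't do. Sonicate the stock until it dissolves, add it to the membranes, and bring them to volume.

Everything afterward is routine. Mix for ninety minutes and spin for an hour at 186,000 g, both at four degrees. Run the affinity column in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish with size exclusion in 20 mM HEPES at pH 7.0, 100 mM sodium chloride and 0.5 mM DDM.

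Then put your first images through 3D classification. Look for classes that agree everywhere except in the cytoplasm, and judge each preparation by its share of complete particles. If many are incomplete and your gel shows intact protein, question the CHS before you blame flexibility.

Why does it help? Perhaps sterol stiffens the micelle around the palmitoylated anchor, but that is speculation. Even the seventeen rests on qualitative observations, with no established minimum or optimum, which is why you check your own particles.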